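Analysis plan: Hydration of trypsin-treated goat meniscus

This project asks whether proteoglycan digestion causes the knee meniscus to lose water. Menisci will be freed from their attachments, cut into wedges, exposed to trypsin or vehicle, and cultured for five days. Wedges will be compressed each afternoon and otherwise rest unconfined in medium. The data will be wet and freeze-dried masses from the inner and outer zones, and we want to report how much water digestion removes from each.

Each final water measurement reflects what the tissue held in the animal, plus whatever it gained or lost through washing, culture and treatment. Fibrous tissue cut free of its surroundings can absorb medium. Vehicle wedges may therefore end up wetter than native meniscus, making trypsin wedges appear dehydrated even if they finish where they began.

This concern comes from limited work on intervertebral discs, and results elsewhere are mixed. We will check whether it applies to meniscus in a fresh-versus-vehicle pilot, which will also guide sample size.

Our central design choice is to measure the starting state in every goat. Wedges will be randomized within animal to day 0, vehicle or trypsin, balancing anatomical position. All will be washed identically, and day 0 wedges will be sampled on the day of dissection without culture.

Cultured wedges will be collected together after overnight recovery. We will take about 50 mg per zone, weigh it immediately and lyophilize it until its mass is stable. Water (%) equals 100 × (wet − dry)/wet.

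For each zone, a model accounting for goat will estimate vehicle minus day 0, trypsin minus day 0, and trypsin minus vehicle, with confidence intervals adjusted for multiplicity. Where trypsin tissue is drier than vehicle tissue, three rules will apply:

- Trypsin tissue below day 0 will support dehydration.
- Raised vehicle values with trypsin tissue matching day 0 will be reported as an absence of culture swelling, with no claim of protection. Matching requires the entire interval to fall within a margin fixed in advance.
- Raised vehicle values with trypsin tissue below day 0 will be reported as two contributions.

Glycosaminoglycan in the dried samples and medium will verify digestion, because substantial matrix loss can leave hydration almost unchanged. Our weights will not distinguish bound from free water.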